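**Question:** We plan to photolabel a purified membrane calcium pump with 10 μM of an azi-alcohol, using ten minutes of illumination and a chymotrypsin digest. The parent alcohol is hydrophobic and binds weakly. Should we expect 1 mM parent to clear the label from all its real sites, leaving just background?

**Best answer:** You're defining background as whatever fails one test. Such definitions sweep up unusual positives, much as brain-scan software discards real cortex when nearby equipment makes it too dim.

Your dim cortex would be a pocket that resists competition, and you'd report too few sites. Real channel sites can resist a 100-fold excess, possibly because probe and parent differ in affinity or fit together. Evidence is sparse, so check this in your pump.

Let protection promote a site, and leave unprotected sites unresolved. Titrate from 3 to 100 μM probe, favoring adducts that appear early and level off. Advance those with independent structural or functional backing, searching one or two helical turns around the label for the pocket to mutate.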